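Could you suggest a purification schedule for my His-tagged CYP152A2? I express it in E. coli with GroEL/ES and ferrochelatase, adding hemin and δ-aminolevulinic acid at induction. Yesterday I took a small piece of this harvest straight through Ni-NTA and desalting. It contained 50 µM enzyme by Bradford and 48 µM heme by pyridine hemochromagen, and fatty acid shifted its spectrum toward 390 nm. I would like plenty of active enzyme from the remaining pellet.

Purify it the same day. Overnight incubation of lysate with hemin pays off when overexpression leaves much of a CYP152 without its cofactor. Your sample is already 96% occupied (48 divided by 50), and the substrate response supports proper binding, so there is almost nothing to fill.

Lyse, clarify and load onto Ni-NTA as usual. Use 50 mM imidazole for washing and 250 mM for elution, then desalt into 50 mM sodium phosphate with 300 mM NaCl, pH 7.5. Record the final stock's concentration and activity.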